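Can measurements agree because they share a flaw? Optical readings of oxygen in exercising muscle can match at short and long detector distances. Both, however, sample overlying fat, whose oxygenation changes less, so both probably underestimate the muscle's response.

Similarly, a fluorescent protein released from an anchor can suggest sluggish export in long-starved cells, possibly because unhooking is slow. Other proteins on that anchor would carry the same doubt. Neither confirmation escapes the vulnerable step.

**Exercise**

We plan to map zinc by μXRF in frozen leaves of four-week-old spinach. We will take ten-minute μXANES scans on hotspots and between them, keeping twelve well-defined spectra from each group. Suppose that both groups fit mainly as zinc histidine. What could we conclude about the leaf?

**Solution**

Both groups are retained for spectral quality, and a shared selection rule can create agreement. Like the fat or the anchor, it affects test and confirmation alike. Here it probably excludes dilute tissue, inflating histidine's apparent importance.

We could conclude only that histidine-like zinc dominates the measured locations. Well-defined spectra between hotspots may still come from enriched cells. If the sampled intensity range holds a share w of the zinc, with histidine fraction f, the whole-leaf fraction lies between wf and wf + 1 − w. Taking w = 0.3 and f = 0.7 for illustration gives anything from 21% to 91%.

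To decide, compare hotspots with bulk XANES from matched frozen tissue, fitted with the same standards and calibration.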